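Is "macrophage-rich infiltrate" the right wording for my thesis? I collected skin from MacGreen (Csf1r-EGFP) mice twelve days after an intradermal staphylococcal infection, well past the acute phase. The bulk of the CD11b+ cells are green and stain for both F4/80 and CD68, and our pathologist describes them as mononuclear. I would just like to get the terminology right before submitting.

You need another stain first. Infected skin can recruit a late wave of Ly6G+ cells with exactly that appearance and marker profile, and they are unlikely to be monocyte progeny. Neither agreement among your markers nor day twelve excludes them. Add anti-Ly6G (1A8, since Gr-1 also binds Ly6C) and anti-Ly6C, ideally with a separate CX3CR1 reporter cohort to assess origin. The full profile comes from one viral model, so your infection may differ. Keep your wording if most of these cells prove Ly6G−. Without that evidence, write "CD11b+ myeloid infiltrate" and describe what you observed.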